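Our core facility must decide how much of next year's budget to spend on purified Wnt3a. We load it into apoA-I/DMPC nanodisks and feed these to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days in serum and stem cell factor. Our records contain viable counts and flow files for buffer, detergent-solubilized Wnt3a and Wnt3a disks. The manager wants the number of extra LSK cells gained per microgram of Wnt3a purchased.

Every well that received disks also received Wnt3a, so these records cannot say which ingredient bought the cells. Empty disks can themselves increase total cells and absolute LSK numbers, and in serum with stem cell factor you should expect both to exceed buffer. HDL's reputation for restraining progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cultures, where it may simply reverse cholesterol-driven growth.

Call the LSK yields with buffer, empty disks and loaded disks B, E and L. The gain over buffer has two parts:

L − B = (E − B) + (L − E).

The first is available without buying any Wnt3a. If a well receives m micrograms over all feeds, the return on the protein is (L − E)/m. Using (L − B)/m inflates it by (E − B)/m. Obtain the missing term as follows.

1. Titrate empty disks over the full six days, including your working dose.
2. Divide each sort among buffer, empty disks and loaded disks. Match lipid composition, lipid and apoA-I dose, residual detergent and feeding schedule. Match on total carrier, since loaded preparations can contain empty particles too.
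3. Multiply each viable count by the LSK fraction of viable cells. Report total and LSK numbers, because percentages can hide expansion.
4. Within each independent experiment, calculate the carrier effect E/B, the added cargo effect L/E and the return (L − E)/m. Use paired comparisons across experiments.
5. Assess signaling separately. Disks can expand these cells without detectable β-catenin stabilization, so a negative assay cannot justify setting E equal to B.

Budget from your own E, at the dose tested. The carrier effect rests on limited evidence, has no known mechanism, and may differ without serum or with richer cytokines. If customers need functional stem cells, the yield also needs validation by transplantation.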